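To compare gene expression in dormant and non-dormant seeds, one needs usable RNA from both. When dormancy is broken by months of warm, dry storage, however, RNA quality scores can stay low even after rehydration, probably because storage damages the molecules.

Yeast growers face something similar. The ADH2 promoter works strongly in cultures grown on ethanol, but poorly when minimal-medium cultures switch to ethanol after finishing their glucose, possibly for lack of protein synthesis. Both outcomes depend on what came before.

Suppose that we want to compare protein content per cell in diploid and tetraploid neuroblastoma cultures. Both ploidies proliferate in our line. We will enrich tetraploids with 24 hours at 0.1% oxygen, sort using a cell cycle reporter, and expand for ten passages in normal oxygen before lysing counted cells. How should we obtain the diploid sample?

The preparation includes a harsh episode, and such episodes can shape cells well after conditions improve. Hypoxia stands where storage and glucose exhaustion stood. Its known consequence in one Ewing sarcoma line is that sorted diploids later develop nuclei as large as their tetraploid siblings', perhaps through failed division, while unexposed diploids do not. Should neuroblastoma behave similarly, sibling diploids could make the protein difference look too small.

Sorting cannot be trusted to clear that history, so obtain diploids from a never-hypoxic culture and passage them equally. Keep the exposed diploids and unexposed tetraploids too, to distinguish exposure from ploidy. Check nuclear area and DNA content in all four after sorting, every few passages and on the day of lysis.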